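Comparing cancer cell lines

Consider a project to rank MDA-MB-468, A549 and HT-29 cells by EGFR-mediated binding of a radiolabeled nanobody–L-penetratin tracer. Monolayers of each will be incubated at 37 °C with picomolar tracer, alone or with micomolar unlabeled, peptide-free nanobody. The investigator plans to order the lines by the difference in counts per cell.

The attached L-penetratin changes what blocking shows. Plain nanobody partly blocks this conjugate even on nominally EGFR-negative HEK293 cells, so the planned differences could overstate receptor binding.

Pair each line with verified receptor-free cells, ideally its own knockout, and assay both with and without blocker. Where the control's signal decreases beyond replicate scatter, first try deducting that decrease from the cancer line's decrease. The deduction lacks validation and supposes that both share the same displaceable background. Present the ranking by blockable binding, with the adjusted estimates in an adjoining column.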